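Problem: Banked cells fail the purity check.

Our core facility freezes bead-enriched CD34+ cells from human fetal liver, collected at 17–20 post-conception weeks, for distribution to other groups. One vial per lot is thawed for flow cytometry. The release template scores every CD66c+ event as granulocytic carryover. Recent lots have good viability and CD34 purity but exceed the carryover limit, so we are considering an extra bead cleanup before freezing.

The telling detail is the source tissue. In second-trimester liver, CD66c, like CD33, appears on a large share of the CD34+ cells themselves, possibly most. The template can therefore fail good lots, and a cleanup directed at either antigen could strip out stem cells.

Suspend the cleanup and restain a vial from each donor with CD66c and CD33 in separate channels, alongside CD34, CD38, CD45RA, CD90 and CD49f. Block Fc receptors and place thresholds using fluorescence-minus-one controls made from the same cells.

Count CD34− contaminants separately from CD34+CD66c+ events. Then gate CD34+CD38−CD45RA−CD90+CD49f+ cells and divide the number positive for each myeloid marker by the total in that gate. This estimates the share of phenotypic stem cells that a cleanup would endanger. Use neither antibody for removal unless that share is negligible, and rewrite the release criterion so that CD66c alone does not define contamination.

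If the staining seems doubtful, check titration and unmixing and try another clone. The evidence for broad expression is qualitative, so derive numerical limits from your own lots.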